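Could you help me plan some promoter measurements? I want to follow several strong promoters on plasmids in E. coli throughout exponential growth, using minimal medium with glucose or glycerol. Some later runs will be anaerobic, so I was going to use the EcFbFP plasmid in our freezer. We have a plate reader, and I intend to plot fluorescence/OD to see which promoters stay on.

Change the reporter to iLOV before you clone. Under your conditions, particularly on glycerol, EcFbFP and PpFbFP can give a sinking curve even when the promoter stays on. They are partly degraded, and synthesis might also exceed the flavin supply. The evidence is narrow, so test this in your host.

1. Pair each iLOV construct with an otherwise identical YFP or GFP construct. This comparison matters most.

2. Grow the pairs aerobically on each carbon source, at several inducer levels where applicable, alongside nonexpressing cells.

3. Excite iLOV at 450 nm and read at 495 nm. Subtract the control's fluorescence/OD, since iLOV has only about an eighth of EGFP's brightness.

4. Over the stretch where ln(OD) is straight, compare growth rates and the slopes of log corrected signal. Accept a promoter trend only when the benchmark shows it too.

5. For mismatches, blot equal biomass from three exponential time points to distinguish declining protein from dark protein.

Before trusting anaerobic values quantitatively, compare iLOV with transcript levels, because YFP and GFP cannot mature without oxygen.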